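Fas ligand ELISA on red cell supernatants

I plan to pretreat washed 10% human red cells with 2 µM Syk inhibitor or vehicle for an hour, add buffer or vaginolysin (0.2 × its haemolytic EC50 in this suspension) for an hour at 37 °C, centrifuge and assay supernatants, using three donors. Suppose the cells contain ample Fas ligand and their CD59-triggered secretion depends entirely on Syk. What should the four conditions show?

Vaginolysin binds human CD59 and membrane cholesterol, so it can trigger CD59 signalling as well as assemble into pores. A supernatant ELISA detects Fas ligand however it left the cells, which raises the question of whether rupture could imitate secretion.

That depends mainly on dose. Pore assembly requires many toxin molecules, and haemolysis usually falls steeply below the EC50. You are using one fifth of a value measured in this same suspension. As a rough estimate, a Hill slope of three gives about 1% lysis, and a slope of two gives about 4%. Spillage would dominate only if secretion released a similarly tiny share of the cells' Fas ligand. For a substantial secretory response, it should be a small background contribution, and reading haemoglobin in the same supernatants against a fully lysed sample will show its size.

The four conditions should therefore look like this. Vehicle followed by buffer should give a low baseline. Syk inhibitor followed by buffer should give about the same baseline, because there is no CD59 stimulus to block. Vehicle followed by vaginolysin should give a clear rise in Fas ligand, as CD59 engagement activates Syk and drives secretion. Syk inhibitor followed by vaginolysin should fall back close to baseline, provided the 2 µM pretreatment inhibits Syk effectively. Any small remainder could reflect those few ruptured cells or incomplete inhibition.

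Absolute concentrations may differ among your three donors, so compare the toxin-induced rise over the matching buffer control within each donor. You should see one high condition, vaginolysin with vehicle, and three low ones.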